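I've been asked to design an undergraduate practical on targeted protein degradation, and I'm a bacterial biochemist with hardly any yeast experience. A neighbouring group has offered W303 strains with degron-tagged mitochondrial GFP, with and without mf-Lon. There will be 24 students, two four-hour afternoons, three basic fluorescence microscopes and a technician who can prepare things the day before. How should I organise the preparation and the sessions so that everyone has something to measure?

Plan for the cultures to run out of adenine before class. In ade2 W303, mf-Lon degradation starts only as adenine runs low and growth slows, so log-phase cultures, rich medium or extra adenine can leave both strains equally bright.

Have the technician inoculate fresh colonies into 5 mL of synthetic medium with 2% glucose, 19 mg/L adenine and any selection. Shake at 30 °C for 16 to 18 hours before class, without diluting back. Several starting densities provide insurance. Reddening signals adenine depletion, but check GFP loss before students arrive.

I'd have twelve pairs image both strains on afternoon one and quantify fluorescence in Fiji on afternoon two. Four 40-minute slots per microscope accommodate everyone.

Rehearse with the donating group, confirming the ade2 genotype, timing and camera sensitivity, and save backup images. Borrow a GFP-negative strain too and grow it alongside, since the red pigment fluoresces.

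Students photograph coded samples in brightfield and GFP, keeping exposure fixed on each microscope. They then outline 30 cells per strain in brightfield, so dim cells count, subtract autofluorescence and pool results as percentages of the no-protease control.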